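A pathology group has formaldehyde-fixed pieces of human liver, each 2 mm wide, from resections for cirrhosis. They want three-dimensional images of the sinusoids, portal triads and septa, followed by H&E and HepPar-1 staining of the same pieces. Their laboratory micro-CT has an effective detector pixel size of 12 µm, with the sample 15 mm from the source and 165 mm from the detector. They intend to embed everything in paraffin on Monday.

The telling detail is that wax will fill the sinusoids, and a laboratory source must detect their walls.

A boundary's signal scales roughly with its density step. Protein is about 1.35 g/cm³ and wax about 0.90, leaving only 0.45. Relative photon noise falls as one over the square root of exposure, so a small step under a weak source demands many hours. Long scans drift and therefore need drift correction. Narrow cores reduce needless absorption, and phase retrieval extracts contrast from refraction.

Together these measures can reveal cells, so pilot them on one unstained core before embedding everything. Liver can be difficult and laboratories disagree, so compare the slices with that core's stained sections.

If sinusoids cannot be followed, enlarge the step itself. Replacing wax with air gives roughly 1.35 − 0 = 1.35 g/cm³, three times as much. That leads to freeze-drying:

1. Settle acid concentration, timings and scan settings on spares, and confirm that the dryer tolerates ethanol.
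2. Measure the fixed pieces and acidify with acetic acid. Omit eosin, which is unnecessary and can limit later analyses.
3. Wash in phosphate-buffered saline, then ultrapure water to remove salts.
4. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass.
5. Remeasure, and inspect for cracks and ice damage.
6. Mount rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of the pores.
7. Scan dry. By similar triangles, voxel size is pixel size × R1/(R1 + R2), with R1 the source-to-sample and R2 the sample-to-detector distance. Here, 12 × 15/180 gives 1 µm. Aim for several voxels per shrunken sinusoid.
8. Rehydrate, embed in paraffin, section and stain. Align slides using vessels, allowing for deformation.

Architecture largely persists, but lengths may fall to two-thirds, leaving (2/3)³, or about 30%, of the volume. The supporting evidence is limited and mostly qualitative, so check morphology and every antibody against an adjacent, conventionally processed piece.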